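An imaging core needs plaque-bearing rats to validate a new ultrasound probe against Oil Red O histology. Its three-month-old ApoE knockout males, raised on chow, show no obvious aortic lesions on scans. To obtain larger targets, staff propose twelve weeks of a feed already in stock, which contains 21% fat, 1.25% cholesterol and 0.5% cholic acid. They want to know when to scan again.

Do not use the stocked feed. Although normal rats withstand it for months, you could lose every knockout within two weeks to sudden, apparent lung edema. Continue chow and image the aortic root at six months of age, when mild lesions are expected. For larger targets, test a milder diet on a few knockouts for at least four weeks, tracking lipids and checking breathing at least twice daily. Euthanize animals with labored breathing, and reject any diet causing edema or emboli. Findings vary by laboratory, so confirm survival locally before scaling up.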